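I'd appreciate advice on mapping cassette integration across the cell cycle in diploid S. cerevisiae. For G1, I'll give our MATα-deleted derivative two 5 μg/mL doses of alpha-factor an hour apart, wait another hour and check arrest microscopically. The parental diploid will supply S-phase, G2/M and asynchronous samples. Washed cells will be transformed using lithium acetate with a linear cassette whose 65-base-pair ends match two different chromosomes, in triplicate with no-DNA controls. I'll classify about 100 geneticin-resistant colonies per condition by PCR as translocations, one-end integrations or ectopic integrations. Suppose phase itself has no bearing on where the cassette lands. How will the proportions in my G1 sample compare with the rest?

Let's write down what separates the G1 sample from the rest. We have phase, which we're supposing is irrelevant, but we also have genotype. The parent is MATa/MATα, while the derivative expresses only a information. That is why it responds to alpha-factor, so we should ask what else the deletion switches on.

In the parent, the a1 and α2 proteins form a repressor that shuts down haploid-specific genes, including NEJ1, which is needed for efficient non-homologous end joining. When we delete MATα, we lose that repressor and restore end joining. We also lose the modest boost that mating-type heterozygosity gives homologous recombination.

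Is that large enough to matter? The difference in end-joining capacity is roughly tenfold or more, and our cassette has only 65 bases of homology at each end. A translocation requires both ends to recombine with different chromosomes, which is inefficient, so competing routes can claim a substantial share of colonies. Some ectopic events will use microhomology without needing Nej1, so we shouldn't expect a tenfold shift overall. Still, if end joining supplied an illustrative 5 events per 100 in the parent, a tenfold rise would make that 50 of 145, or about a third.

Would using proportions cancel this? It would cancel a difference in DNA uptake, but this change favours particular outcomes. Our no-DNA plates and microscopy would look fine throughout.

So we should expect the G1 sample to differ even with no phase effect, most likely showing more ectopic integrations and a smaller share of homology-directed events, particularly translocations, while the three parental samples resemble one another. The exact size needs measuring. We should run every condition in the MATα-deleted strain, or at least add an asynchronous culture of it. If phase is irrelevant, G1 will match that culture, and the gap from the parent will be attributable to the strain.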